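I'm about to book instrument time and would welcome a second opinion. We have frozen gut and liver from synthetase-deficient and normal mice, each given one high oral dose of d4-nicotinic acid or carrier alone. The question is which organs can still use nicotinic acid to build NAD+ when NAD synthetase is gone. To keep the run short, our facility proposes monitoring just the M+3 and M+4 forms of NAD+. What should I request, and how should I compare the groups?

An isotope label reports only on the atoms that carry it, and a precursor can promote synthesis without donating those atoms. In your mice, BST1 may remove the labeled ring from nicotinic acid riboside (NAR) and put the body's nicotinamide in its place. This creates unlabeled nicotinamide riboside (NR), which is converted to NAD+ without synthetase. The short run could therefore show nothing in an organ whose NAD+ rose substantially.

Before booking, write down which atoms each route delivers. Direct incorporation gives mostly M+3, as one deuterium is lost in redox reactions, while exchange gives M+0.

Above all, ask for every NAD+ channel from M+0 to M+4, calibrated to absolute amounts. Have the values corrected for natural abundance and normalized to tissue weight. Add the isotopologues of NAR, NR and nicotinamide from the same extracts, and submit the carrier animals of both genotypes.

For each organ and genotype, subtract the carrier average from the dosed average. Do this for unlabeled NAD+, labeled NAD+ and their sum, putting a confidence interval on each difference. The change in the sum tells you whether that organ gained NAD+, regardless of labeling.

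Now read the pattern. A gain that is mostly labeled in normal mice confirms your tracer is working. In deficient mice, an unlabeled gain about as large as the total points to exchange when labeled NAR and unlabeled NR climb with it. If they stay flat, report the route as undetermined, because the dose might have slowed NAD+ use. Should nicotinamide carry label, remember that exchange could generate labeled NAD+ as well.

Judge liver separately from gut. BST1 needs millimolar NAR to approach full speed, and the evidence in animals is slim, so the bypass may matter little outside the intestine or at lower doses. To establish that BST1 is responsible, you would need to show that double knockouts lose the response.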